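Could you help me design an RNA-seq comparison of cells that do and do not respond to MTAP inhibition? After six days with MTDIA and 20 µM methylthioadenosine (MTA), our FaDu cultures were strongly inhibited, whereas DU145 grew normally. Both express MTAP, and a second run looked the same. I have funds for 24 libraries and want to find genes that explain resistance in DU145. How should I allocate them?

The usual design takes its sensitive and resistant labels from one shared endpoint, which confuses a slow response with no response. DU145 could reach a nanomolar IC50 by day 12, and your supposed resistance genes would then describe a delay. An early rise in MTAP protein might cause such a lag, but this is unproven.

Hold the libraries until you have tested the label:

1. Treat both lines for 12 days or more with a broad MTDIA series beginning near 1 nM, at 0, 10 and 20 µM MTA. Include MTA-only cultures.
2. Renew the medium and additives every two days. Count a sample every four days, and give the remaining cells a larger vessel.
3. For days 4, 8 and 12, find the dose that halves viable cell number relative to the corresponding MTA-only culture, allowing for discarded cells.
4. Prolong treatment if that dose is still decreasing, since the schedule has only narrow support.

DU145 qualifies as your nonresponsive comparator only if it remains unaffected to the end. If it responds late, allocate the libraries to early and late samples from both lines.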